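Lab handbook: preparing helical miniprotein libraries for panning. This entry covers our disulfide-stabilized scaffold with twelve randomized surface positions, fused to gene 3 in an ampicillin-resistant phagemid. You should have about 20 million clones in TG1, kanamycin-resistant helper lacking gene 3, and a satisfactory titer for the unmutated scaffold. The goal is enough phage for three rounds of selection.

1. Superinfect small parent, library and mixed cultures, because libraries can yield several logs below their parent. A mixture far below its parent share indicates suppression. If library yields are good, keep superinfecting. Otherwise, continue below.
2. Transform DH5alpha with helper DNA and make electrocompetent cells. Lacking F pili, they cannot be infected by helper or by phagemids encoding harmful variants. Such reinfection is the suspected, unproven cause of poor yields.
3. Purify library plasmid from helper-free TG1 and electroporate it into those cells. Obtain 60 million transformants, since threefold coverage retains about 95% of an even pool.
4. After recovery, grow overnight in a non-baffled flask with ampicillin (50 µg/mL) and kanamycin (70 µg/mL) to maintain both plasmids. Use 32°C, which tends to improve yield.
5. Titer the supernatant on TG1, because infection requires pili. Expect 10^10 to 10^11 ampicillin-resistant units per mL.
6. Sequence before and after packaging, because titer cannot reveal lost diversity.
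7. Recover selected phage in TG1, then repeat from step 3, so that production always occurs without pili.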